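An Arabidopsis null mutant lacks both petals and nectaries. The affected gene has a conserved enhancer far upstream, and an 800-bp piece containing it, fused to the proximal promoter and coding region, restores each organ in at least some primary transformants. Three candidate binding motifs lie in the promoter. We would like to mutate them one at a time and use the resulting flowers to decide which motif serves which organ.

Start with how a plant comes to be scored as rescued. In a simple model, an organ forms when expression in its precursor cells exceeds a threshold, T. Expression from the intact construct, E, varies among transformants, so the rescue fraction is the share with E above T. Each organ has its own E and T, which means that good rescue of one cannot vouch for the other.

Now let a motif mutation leave a fraction f of that expression. The organ forms only if f × E exceeds T. Failure can therefore mean that f is near zero, or that E was barely above T to begin with. A closely trimmed enhancer can create the second condition while still giving some rescue. Mutating the existing construct alone cannot distinguish the two, and the procedure follows from that.

1. Clone a second enhancer fragment with several kilobases of native flanks, keeping the promoter and coding region unchanged. This matters most, because it can restore the missing margin.
2. For each intact construct and each organ, divide the number of rescued transformants by the number examined.
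3. Build the three mutations on the fragment that comes closest to wild type for both organs.
4. Score petals and nectaries separately again, against the matching intact construct.
5. If a mutation removes both organs, retest it with a longer fragment. Any organ that returns can form without that motif.
6. Edit the endogenous site before claiming absolute necessity, since even a long transgene can overstate a requirement.

For Lotus NIN, the practical choice is about 5 kb around the cytokinin-element core, which supports nodule formation without the Cyclops-binding element where 1 kb does not. Evidence beyond that locus is thin, and the threshold model is only an aid to reasoning, since flanks might supply binding sites or favourable spacing. Steps 1 and 2 check what this Arabidopsis gene needs.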